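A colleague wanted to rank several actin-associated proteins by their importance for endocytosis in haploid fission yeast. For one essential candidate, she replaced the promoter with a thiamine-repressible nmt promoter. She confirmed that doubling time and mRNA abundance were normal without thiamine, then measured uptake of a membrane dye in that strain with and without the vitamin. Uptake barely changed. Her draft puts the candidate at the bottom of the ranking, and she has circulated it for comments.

Every uptake measurement in the draft comes from cells that lack the gene's own promoter. The thiamine-free sample is therefore a possible mutant too. Its mRNA and doubling time do not settle the matter, since cells can pass both checks while a particular process works poorly. A flat response could mean that the protein hardly matters, or that endocytosis was already about as impaired as losing this protein can make it.

The ranking should wait for a direct comparison with the parent. She should also integrate a copy with its native promoter and terminator into the nmt strain, for which roughly 1 kb on either side is a sensible start. All three strains should be assayed in the same sessions, from independent cultures, with and without thiamine. The dose should reduce the message while leaving growth largely intact.

Taking untreated parental uptake as W, untreated nmt uptake as U and repressed uptake as R, she should tabulate U/W, R/U and their product R/W. These describe construction, repression and both together. Any thiamine effect on the parent is removed by dividing R by the parent's treated-to-untreated ratio.

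The verdict turns on U/W. If it is low and the native copy restores uptake, the candidate matters despite its flat response, and R/W is the better measure of its role, though a null might be worse. If the confidence interval rules out an appreciable departure from 1, her present comparison stands. A deficit that persists in the add-back suggests an unrelated mutation, a cassette effect or a nonfunctional added copy.

I would also ask for a second transformant, and suggest testing untreated cells at high temperature. Nothing yet shows that her strain is impaired, and the frequency of this problem is uncertain. For now, the draft supports only the statement that thiamine scarcely changes uptake in this strain.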